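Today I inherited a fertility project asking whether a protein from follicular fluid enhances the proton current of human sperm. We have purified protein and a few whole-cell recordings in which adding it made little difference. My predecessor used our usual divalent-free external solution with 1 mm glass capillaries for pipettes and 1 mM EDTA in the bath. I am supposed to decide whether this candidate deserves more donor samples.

I cannot drop it yet. EDTA itself shifts Hv1 toward opening, enough in HEK293T cells to hide albumin's effect entirely. Masking seems much weaker in sperm, but the evidence is limited, so I must check for this protein. I will compare half-activation voltages in chelator-free bath, protein alone, 1 mM EDTA alone and both, at matched pH, and do further screening without chelator. An effect that vanishes in EDTA could reflect either zinc removal or saturated gating. Separating those will take a binding assay and, in transfected cells, the weakly zinc-binding H140A mutant.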